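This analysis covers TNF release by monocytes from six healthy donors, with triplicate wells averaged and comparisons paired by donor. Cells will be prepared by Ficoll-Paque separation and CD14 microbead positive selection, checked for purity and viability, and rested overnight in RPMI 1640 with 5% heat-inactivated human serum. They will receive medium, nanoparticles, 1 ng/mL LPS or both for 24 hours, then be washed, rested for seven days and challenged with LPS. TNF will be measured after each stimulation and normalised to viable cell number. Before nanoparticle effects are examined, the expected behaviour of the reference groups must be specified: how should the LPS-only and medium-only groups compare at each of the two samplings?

Let's follow the TNF, starting with the cells. Could beads bound to CD14 activate them or block LPS sensing? CD14 has no signalling tail, bead selection ordinarily leaves monocytes responsive, and we rest them overnight with serum supplying LPS-binding protein and soluble CD14. To spoil the comparison, selection would have to nearly abolish the response or tolerise the controls, and both are unlikely.

Once secreted, TNF peaks within hours, and some is taken up or degraded, but plenty remains at 24 hours. Washing removes it, so the second sample reflects new secretion. We also lose some cells, and LPS may change survival, but dividing by viable cells at each sampling largely handles that.

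Could the memory fade over seven days? Partial recovery is plausible, but 1 ng/mL is a solidly activating dose whose suppression of TNF usually persists. Priming is more typical of much lower doses.

So at the first sampling, we expect LPS-only cells to release abundant TNF, roughly nanograms per million cells, with medium-only cells near the detection limit. After challenge, we expect the order to reverse. Medium-only cells respond strongly to their first LPS, while LPS-pretreated cells release less per viable cell, showing endotoxin tolerance whose depth varies by donor.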